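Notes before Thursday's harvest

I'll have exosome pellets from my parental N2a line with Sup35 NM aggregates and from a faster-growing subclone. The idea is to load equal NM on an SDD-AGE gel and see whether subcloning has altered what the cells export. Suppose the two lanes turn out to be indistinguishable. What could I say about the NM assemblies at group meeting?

Most people would overlay the lane profiles and call the cargo identical. I could only say that the SDS-resistant material looks alike. These exosomes can match by SDD-AGE and still differ markedly after cross-linking, with one rich in monomer and small oligomers and the other in larger multimers.

So I need 10 µL of each NM-matched preparation, before detergent, plus 5 µL of glutaraldehyde to reach 0.005%. After 15 minutes at 37°C, I'll add 1 µL of 1 M Tris-HCl, pH 8, run SDS-PAGE and blot.

I also need exosomes from soluble-only cells. They smear after cross-linking while their lysate shows no multimers, so a smear alone won't tell me anything is aggregated.

If my lines differ, extra protein in one might be consuming glutaraldehyde. I'll level total protein with NM-free vesicles and repeat at the same, a lower and a higher dose. To address packing, I'll also sonicate aliquots before cross-linking. I'll claim different assembly states only if the difference survives both checks, and I'll plate the soluble-only cells today.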